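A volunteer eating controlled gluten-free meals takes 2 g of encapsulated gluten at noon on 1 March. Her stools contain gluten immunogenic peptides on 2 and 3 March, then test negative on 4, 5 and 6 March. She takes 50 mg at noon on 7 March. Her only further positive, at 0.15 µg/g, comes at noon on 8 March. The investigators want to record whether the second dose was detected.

Question 1. Do the three negative days and the low concentration identify the second dose as the source?

They do not. Excretion after gram amounts can stop and restart, even a week or more after ingestion. The returning concentrations overlap with those produced by a fresh 50 mg.

Question 2. How should her result be recorded?

Measure from both doses. Seven days is inside the 2 g window of 0.5 to at least 8 days, and one day is inside the 50 mg window of 0.5 to 3 days. Enter "indeterminate, possible carryover", explaining that the timing suits the new dose but delayed excretion remains possible. Calculate the group's detection rate twice, with such cases as detections and as non-detections.

Question 3. What schedule would give a clearer answer?

Give 50 mg first and 2 g about four days later. Beforehand, require negative stools and more than a week without gluten, with two weeks as a cautious, untested choice. Evidence for these intervals is slight, so check them in volunteers who skip the later dose.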